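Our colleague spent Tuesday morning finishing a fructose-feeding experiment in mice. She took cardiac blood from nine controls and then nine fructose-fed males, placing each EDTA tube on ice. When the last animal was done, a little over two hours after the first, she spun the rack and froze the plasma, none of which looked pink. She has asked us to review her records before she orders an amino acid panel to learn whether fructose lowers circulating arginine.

The wait before spinning is the serious problem. Mouse whole blood iced for about two hours can return less than 20 µM arginine and more than 150 µM ornithine, where roughly 100 and 65 would be expected. Arginase probably keeps working in the tube, and pale plasma, EDTA, and ice do not rule that out. A diet might lower arginine by a quarter, whereas handling can remove four fifths. Her controls waited longest, so a real decrease could be hidden or reversed.

She should not report these samples as circulating levels without validation against promptly processed ones. No single multiplier will rescue them, because tubes are affected unequally. Since arginine is her main outcome, she should repeat the collection as follows.

1. She should put the centrifuge next to the bleeding area, alternate the groups, and either space out the mice or recruit a helper.
2. She should spin each EDTA tube the moment it is filled. This change matters most.
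3. She should take off the plasma, quick-freeze it, record the interval since the draw, and store it at −80°C.
4. She should tell the assay laboratory to remove protein promptly at thawing, as separated plasma still carries arginase.
5. Before taking means, she should look for very low arginine paired with high ornithine and a roughly normal total. She should also compute arginine/(ornithine + citrulline). Around 0.8 is typical on chow, while conversion can drag it under 0.1.

This warning rests on early evidence, so we cannot say how many of her tubes changed. If some waiting is unavoidable, she should first split blood from several mice per group, separate half immediately and half after the longest hold, and proceed only if the gap is minor beside her expected effect. Equal waits are not sufficient, because any liver injury from fructose could raise plasma arginase in that group. Alanine aminotransferase and arginase activity help reveal this risk, although normal results cannot certify a sample.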